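A control video in a psychology experiment has one job, which is to pass the time while leaving people as they were. But watch nature footage alone in low light, and you may begin to feel detached. If the experimenter is testing a way to induce detachment, the gap between groups narrows. The control has done some of the treatment's work, and the treatment loses the credit.

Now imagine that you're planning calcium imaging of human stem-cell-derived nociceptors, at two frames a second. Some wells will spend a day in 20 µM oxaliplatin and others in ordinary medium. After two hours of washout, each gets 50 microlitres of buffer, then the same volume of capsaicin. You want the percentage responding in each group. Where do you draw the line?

You'll be tempted to let the control step tell you what nothing looks like. But that step is an event too, and whatever it evokes disappears into your definition of nothing. The buffer is your video. It pushes on the cells, and after oxaliplatin some answer with real calcium signals. Up goes your line, in precisely the wells that are sensitised, and you miss the sensitisation.

The psychologist can swap the video for an article. You have to add liquid regardless, so your remedy lies in the analysis. First pool the buffer responses of untreated wells, and fix a maximum above their noise and below unmistakable capsaicin responses. Then draw each well's line at its own buffer mean plus three standard deviations, but never above that maximum. And make a second count, of cells that cross the maximum with buffer alone, to measure mechanical sensitivity.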